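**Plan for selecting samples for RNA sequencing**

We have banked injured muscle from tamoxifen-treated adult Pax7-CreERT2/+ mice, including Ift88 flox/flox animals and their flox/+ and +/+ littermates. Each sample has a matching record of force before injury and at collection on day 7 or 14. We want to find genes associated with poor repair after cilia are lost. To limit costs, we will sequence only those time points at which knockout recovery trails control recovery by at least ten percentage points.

We will apply the threshold to mean +/+ recovery minus mean flox/flox recovery, and only +/+ tissue will supply control libraries. Conditional heterozygotes are partly deficient, as losing one Ift88 copy can reduce both stem cell ciliation and regeneration. Counting them as controls could shrink a qualifying gap below the cutoff, causing us to discard an informative time point.

How far heterozygotes fall behind remains uncertain because data are scarce. We will therefore tabulate them separately and express their deficit as (control − heterozygote)/(control − knockout), without letting it influence sample selection.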